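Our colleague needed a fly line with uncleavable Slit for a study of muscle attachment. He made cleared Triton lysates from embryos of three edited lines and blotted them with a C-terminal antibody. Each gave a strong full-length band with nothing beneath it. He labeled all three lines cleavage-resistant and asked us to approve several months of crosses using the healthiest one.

Scoring resistance by an absent band fails because even wild-type extracts can lack this fragment. For unknown reasons, some labs see it near 80 kDa untreated, while others need collagenase to see it reliably, near 40 kDa. Before crossing, establish our own wild-type pattern and compare each line at both sizes. Probe the N terminus too, since a 150 kDa fragment indicates continued cleavage. Then examine dissociation medium and hot SDS pellet extracts, and test possible matrix retention with and without collagenase. Absence supports resistance only where identically handled wild type yields fragments.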